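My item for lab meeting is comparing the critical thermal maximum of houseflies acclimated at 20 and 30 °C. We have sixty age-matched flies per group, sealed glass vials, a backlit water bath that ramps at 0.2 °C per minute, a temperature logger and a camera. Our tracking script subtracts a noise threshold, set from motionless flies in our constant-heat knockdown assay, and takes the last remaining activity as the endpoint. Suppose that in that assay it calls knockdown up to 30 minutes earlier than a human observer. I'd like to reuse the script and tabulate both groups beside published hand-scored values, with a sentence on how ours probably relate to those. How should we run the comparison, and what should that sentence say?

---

Multiplying 30 minutes by 0.2 °C per minute suggests that the script could underestimate the critical thermal maximum by up to 6 °C. That conversion holds only if the cause of the early calls carries over from constant heat to a ramp.

At a constant stressful temperature, a fly can stand almost still for a long time before falling. The script would call the start of that quiet period, while an observer waits for collapse, which plausibly explains the discrepancy. On a ramp, heat injury accelerates steeply with temperature, compressing any such period. Flies are also generally known to become frantic as they near their limit. Vigorous movement should therefore stay above the noise threshold until close to knockdown, removing most of the early bias.

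The sign could even reverse. Observers commonly score loss of posture or righting, but fallen flies continue to twitch and spasm. A script that takes the last activity may count those movements, and each five minutes of them would add 1 °C.

Other objections look weaker. This slow ramp should leave little thermal lag in small submerged vials, and a single fly is unlikely to exhaust the oxygen in an ordinary one. Bath vibration could exceed the old noise threshold, but that would also delay the endpoint and would be evident on video. The remaining risk is that acclimation changes how long flies twitch, biasing the group difference itself.

The decision is to reuse the script without any correction, running both groups together from a common starting temperature. About fifteen recordings per group should be hand-scored blind, using the published endpoint definition, to measure the offset in each. A 6 °C underestimate is very unlikely, while a small upward offset is plausible but less certain.

Pending that check, the sentence should read: "Our automated values are probably close to, or slightly above, comparable hand-scored values, because movement can persist after knockdown during a ramp, although differences in strain and ramping protocol also affect the comparison."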